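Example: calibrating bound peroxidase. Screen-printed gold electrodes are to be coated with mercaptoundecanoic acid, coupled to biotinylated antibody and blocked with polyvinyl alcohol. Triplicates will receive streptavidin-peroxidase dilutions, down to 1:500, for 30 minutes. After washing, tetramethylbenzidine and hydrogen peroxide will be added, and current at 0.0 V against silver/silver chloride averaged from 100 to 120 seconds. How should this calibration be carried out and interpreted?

Your signal depends on oxidised tetramethylbenzidine reaching the gold, so I would first consider whether the coatings block it. A perfect mercaptoundecanoic acid layer would slow electron transfer considerably, but layers on rough printed gold have many defects, and polyvinyl alcohol is hydrated and permeable. Expect some attenuation, with a usable signal.

The thiol could also coat the silver reference and shift its potential. Confining it to the working electrode and keeping chloride constant should leave 0.0 V adequately reducing. Finally, azide in a diluent would inhibit peroxidase, so use azide-free buffers.

The calibration should work as planned. Couple with EDC/NHS in amine-free buffer, quench, block, and incubate the dilutions in a humid box. Wash identically, add a soluble tetramethylbenzidine formulation, and fix the delay before applying the potential, since product keeps accumulating. Include zero-enzyme blanks and electrodes with non-biotinylated antibody to measure nonspecific binding.

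Plot the magnitude of the blank-subtracted cathodic current at 100 to 120 seconds against conjugate concentration. Expect it to rise and then level off as biotin sites fill or substrate becomes limiting. Use the rising region for calibration, reading it as relative bound enzyme activity, since it does not give absolute coverage or demonstrate antigen binding.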